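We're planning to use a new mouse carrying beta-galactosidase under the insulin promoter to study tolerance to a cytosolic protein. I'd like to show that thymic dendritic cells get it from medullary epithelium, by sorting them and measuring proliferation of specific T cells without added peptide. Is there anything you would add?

First run transgene RT-qPCR on sorted dendritic cells and mature medullary epithelial cells, with no-reverse-transcriptase and nontransgenic controls and an epithelial marker for carryover. T cells respond whether the presenter made the antigen or acquired it. Insulin-promoter ovalbumin transcripts are confined to mature medullary epithelium in RIP-OVAhi thymus, yet appear in several antigen-presenting subsets in RIP-mOVA. Your transgene could go either way. If transcript-negative dendritic cells present, conclude acquisition, with the donor still unidentified. If they carry transcript, exclude sense expression or change models before claiming transfer.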